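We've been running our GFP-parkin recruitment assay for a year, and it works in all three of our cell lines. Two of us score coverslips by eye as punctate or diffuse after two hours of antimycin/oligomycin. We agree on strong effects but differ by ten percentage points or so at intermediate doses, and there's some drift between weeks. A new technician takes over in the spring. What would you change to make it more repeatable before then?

I'd replace scoring by eye with automated measurement of saved images. Intermediate doses produce partial recruitment, so each scorer has to draw their own line between punctate and diffuse.

Add nuclear and HSP60 stains, choose fields without looking at GFP, and image at least 200 cells per condition at fixed, unsaturated settings. In CellProfiler, measure each cell's background-subtracted mitochondrial to cytosolic GFP ratio within a set expression range. Without a mitochondrial stain, cytoplasmic GFP standard deviation divided by the mean works well. Avoid spot counts, which fall as mitochondria cluster.

Some drift may be experimental, so include vehicle, a maximal dose and a half-maximal dose for each line in every run. Normalise to the first two and chart the third, which reveals drift best. Use single-use drug aliquots and standardise seeding density, passage range, serum lot and fixation timing.

Before spring, run both methods on three or four experiments to link the new numbers to your old data and set acceptance limits. Then have the technician analyse those images and repeat a dose response from the written protocol.

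If automation isn't practical, score coded images against a shared gallery that includes borderline cells, and slip in the same reference images each month to check the scorers.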